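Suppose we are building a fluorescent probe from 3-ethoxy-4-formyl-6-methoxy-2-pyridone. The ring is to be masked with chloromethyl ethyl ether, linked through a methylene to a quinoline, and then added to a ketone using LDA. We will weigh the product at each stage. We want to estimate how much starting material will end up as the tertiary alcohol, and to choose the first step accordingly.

The first weighing can include two isomers of identical mass, because either oxygen or nitrogen can be alkylated. Let P be their combined yield, f the O-fraction, L the linking yield (assumed equal for both), and a and b the O- and N-isomers' addition yields. Then:

Overall yield = P × L × [f × a + (1 − f) × b].

For derivatives of 4-formyl-3,6-dimethoxy-2-pyridone adding to a Mannich base ketone, a is roughly 0.6 and b is zero. The expression becomes 0.6 × P × L × f, so output is proportional to the O-fraction. With that aldehyde, the customary silver carbonate in benzene makes f zero, whereas diisopropylethylamine (DIPEA) in DMF makes it about 0.8.

Those values belong to the dimethoxy series, so for our ethoxy analogue they supply a starting point. Treat a small portion, 0.3 M in DMF without silver, with 2 equivalents of DIPEA and then 3 of the chloride, a volatile carcinogen. After 3 hours at room temperature, separate the products and record carbon spectra. The protecting group's methylene should lie near 91 ppm on oxygen and around 71–78 ppm on nitrogen. Scale up once the O-ether is confirmed, and build the probe from it.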